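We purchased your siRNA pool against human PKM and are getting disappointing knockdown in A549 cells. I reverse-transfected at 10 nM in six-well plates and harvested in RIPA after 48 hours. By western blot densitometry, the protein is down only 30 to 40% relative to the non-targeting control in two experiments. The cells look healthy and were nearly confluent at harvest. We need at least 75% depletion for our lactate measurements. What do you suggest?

The likeliest problem is that 48 hours is too early, because PKM is abundant and long-lived. Seed about a third to half as many cells and harvest at 72 and 96 hours, comparing 10 and 25 nM siRNA. Take a parallel well for qPCR at 48 hours to distinguish the causes:

- If mRNA is down at least 80%, protein turnover is limiting. Transfect again on day three and harvest on day five or six if 96 hours isn't enough.
- If mRNA reduction is modest, test a positive control siRNA. If that also performs poorly, titrate the transfection reagent.
- If only the control works, send us the lot number and your data, and check that the pool targets both PKM1 and PKM2.

Also run 100%, 50% and 25% loads of your existing control lysate, starting around 5 µg, since a saturated blot understates knockdown. If depletion still falls short, consider CRISPRi or inducible shRNA.

For lactate, switch to fresh medium with dialyzed serum once knockdown peaks, collect over a few hours, and normalize to cell number.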